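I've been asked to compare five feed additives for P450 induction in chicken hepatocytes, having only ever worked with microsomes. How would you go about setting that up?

I'd treat primary hepatocyte monolayers for 48 hours, then measure activity and mRNA. Unlike microsomes, the cells must stay healthy to respond, so pilot the controls first.

1. Plate embryonic hepatocytes on collagen in Williams' E and allow 24 hours' recovery. Use perfused livers from growing birds if age matters.
2. Test five concentrations per additive, initially 1 to 100 µM, in triplicate across three preparations. Redose daily, keeping DMSO at 0.1%.
3. Include vehicle, 10 µM β-naphthoflavone and 1 mM phenobarbital.
4. Measure viability, EROD in intact cells, and CYP1A4, CYP1A5, CYP2H1 and CYP3A37 mRNA against two reference genes.
5. Rank by potency and percentage of the positive control response.

Wash the cells before EROD, since many plant additives inhibit P450s and mask their own induction.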